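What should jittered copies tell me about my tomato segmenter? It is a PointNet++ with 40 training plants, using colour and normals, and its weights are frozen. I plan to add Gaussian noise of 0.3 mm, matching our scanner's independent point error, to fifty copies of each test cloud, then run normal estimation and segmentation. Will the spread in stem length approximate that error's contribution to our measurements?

Best answer: A few dozen plants and scanner-sized jitter do resemble a known training problem. Tiny perturbations probably leave a network free to memorise positions, so realistic noise may add almost nothing, while shape-destroying noise at 4-11% of plant height can add about 15 points of stem F1.

That requires the network to be learning from the perturbed clouds, however, and your weights are frozen. You are doing ordinary Monte Carlo error propagation, in which the simulated error should match the real one. Larger noise would describe a scanner you don't own.

So yes, expect an estimate of the variation due to point noise. Keep 0.3 mm, draw it independently for each copy, and report the standard deviation of stem length for each plant.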